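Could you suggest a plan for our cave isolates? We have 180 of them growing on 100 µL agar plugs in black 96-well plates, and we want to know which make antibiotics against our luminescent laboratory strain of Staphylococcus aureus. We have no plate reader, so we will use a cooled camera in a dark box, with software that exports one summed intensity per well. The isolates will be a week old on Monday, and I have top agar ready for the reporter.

Leave the top agar on the shelf and add the reporter in broth. Hydrophobic antibiotics appear to spread poorly through agar, so cells can die above a producer while a rim keeps glowing at the wall. Your software sums that rim just as a plate reader would, and the producer looks inactive.

1. Grow the reporter to an OD600 of 0.4, adjust to 5 × 10^7 CFU/mL, and dilute 1:100 in nutrient broth.
2. Save a replica of the isolates, then add 100 µL per well. Include reporter-only wells, reporter-free blanks, known nonproducers and a known hydrophobic-antibiotic producer.
3. Incubate humidified at 30°C. Image at 24 and 48 hours with fixed settings.
4. Call hits only at or below the blank mean plus four blank standard deviations. Competition alone can cause partial dimming.

Check that this cutoff separates your known strains on your camera, since a less sensitive detector can make dim wells look dark. Inspect the images for rims too, and confirm each hit independently.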